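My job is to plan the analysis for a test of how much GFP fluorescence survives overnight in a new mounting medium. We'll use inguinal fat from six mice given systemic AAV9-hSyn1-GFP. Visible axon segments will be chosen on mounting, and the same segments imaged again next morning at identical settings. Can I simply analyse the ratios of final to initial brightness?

Uneven dosing between mice is the obvious worry, but each segment serves as its own baseline.

I also notice that the label may reach only part of the population, which understates whatever it skips. In this fat, hSyn1 can miss tyrosine hydroxylase-positive and CGRP-positive axons despite widespread synapsin, even with anti-GFP. That is unexplained and varies between labs, so for a nerve census I'd use EF1α and check it by counterstaining.

But the error needs a conclusion that extends to the unlabelled fibres. Mine concerns only GFP that is already visible, and an axon that never had any contributes to neither reading. I'll keep the vector, subtract local background, calculate each segment's ratio and average within each mouse. Then I'll report the mean retention and its confidence interval across the six animals.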